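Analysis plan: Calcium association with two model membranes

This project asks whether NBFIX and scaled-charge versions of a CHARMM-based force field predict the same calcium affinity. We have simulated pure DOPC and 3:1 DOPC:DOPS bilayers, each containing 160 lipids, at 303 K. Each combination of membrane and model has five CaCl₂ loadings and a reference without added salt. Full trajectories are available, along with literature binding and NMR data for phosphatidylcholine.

The primary outcome will be directly coordinated ions per lipid. Density profiles will serve only as support, because NBFIX can sharply reduce coordination while leaving hydrated ions at headgroup depth.

1. We will select all phosphate and ester carbonyl oxygens, adding the carboxylate oxygens of DOPS.
2. The cutoff will be 0.325 nm, verified against the first minimum of each model's calcium–oxygen radial distribution function and varied slightly to test sensitivity.
3. An ion will score once per frame if its shortest periodic distance to the selection is below the cutoff. The mean total will be divided by 160.
4. Each run will contribute one point against its bulk concentration, defined as 55.5 M times the calcium-to-water ratio in the most distant solvent. Equal loadings leave unequal bulk concentrations when affinities differ.
5. We will require repeated binding and release as evidence of convergence.

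For DOPC alone, salt-induced changes in the headgroup α and β order parameters will be checked against NMR at matching bulk concentration. We expect NBFIX to underbind there. Evidence for phosphatidylserine is mixed, so the mixture's ranking will come from its own contact counts and durations.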